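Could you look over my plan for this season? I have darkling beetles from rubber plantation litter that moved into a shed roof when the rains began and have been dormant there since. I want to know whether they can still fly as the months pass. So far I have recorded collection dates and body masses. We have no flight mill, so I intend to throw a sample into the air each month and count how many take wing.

A dormant beetle flies only when it has both the ability and a reason. Tossing may draw no response from capable fliers, making your whole population look flightless. Since yours shelter from rain, use wetness instead.

Stand an earthen tile in a tray, clear of the walls, and half cover it with water. Put about 20 randomly collected beetles on the wet, exposed top, where flight is their way out. Each month, count takeoffs within a fixed time, recording water entries separately. Pilot this first, because the evidence comes from one species.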